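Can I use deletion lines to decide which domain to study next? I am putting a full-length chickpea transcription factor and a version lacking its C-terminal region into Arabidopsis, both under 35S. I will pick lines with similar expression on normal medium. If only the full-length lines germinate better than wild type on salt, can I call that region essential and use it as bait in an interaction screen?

First check that both transcripts survive the treatment. Willow SmAP2-17 under 35S loses much of its RNA in salt-stressed Arabidopsis, probably masking protection, so matching your lines without salt is insufficient. Run replicated qRT-PCR on at least three lines per construct, with and without salt, at your assay's dose and timing. Normalise to salt-stable references, then divide stressed expression by control expression. If the deletion transcript falls across lines beyond replicate noise, their failure cannot show that the region is essential. Commit to that bait only if deletion lines fail while maintaining expression comparable to the full-length lines.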